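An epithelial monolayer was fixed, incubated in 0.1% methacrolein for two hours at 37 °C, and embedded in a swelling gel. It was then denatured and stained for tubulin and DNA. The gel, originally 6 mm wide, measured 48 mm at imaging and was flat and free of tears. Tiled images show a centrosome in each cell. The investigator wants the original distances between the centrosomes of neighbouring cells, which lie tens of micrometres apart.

Divide each centre-to-centre distance by the measured gel factor, G = 48/6 = 8. The justification follows from how the positions arise.

Each centrosome is tied to the polymer at some position x. Uniform swelling carries that position to Gx, so two centrosomes separated by s end up separated by S = Gs. Hence s = S/G, and an imaged separation of 160 µm would represent 20 µm.

A centriole's own diameter instead grows by a local factor L. When separate methacrolein anchoring runs well beyond 7–10 minutes, L falls below G, reaching roughly five in an eightfold gel after hours. Diameters divided by G then come out too small.

Here, however, the requested distance runs from one cell to another. A centriole that swells too little still has its centre carried along by the surrounding gel, so L does not enter the expression for S. The existing images and the standard division therefore serve the purpose. Mark the centres, measure their separations, and divide by eight.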